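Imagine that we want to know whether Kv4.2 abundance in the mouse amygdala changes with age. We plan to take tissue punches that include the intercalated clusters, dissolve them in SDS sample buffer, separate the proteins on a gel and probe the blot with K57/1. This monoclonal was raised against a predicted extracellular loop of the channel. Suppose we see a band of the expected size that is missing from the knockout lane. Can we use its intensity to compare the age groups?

Yes, we can. Some of you may hesitate because of how this antibody behaves under the electron microscope. In aldehyde-fixed intercalated neurons of the rodent amygdala, it labels the cytoplasmic side of the membrane, opposite to what its immunogen suggests. A microscopist therefore has to inspect both sides, and accepts the inner signal when it is lost in the knockout and agrees with an antibody to another part of Kv4.2.

But think about what we are loading on this gel. SDS dissolves the membrane and denatures the protein. By the time Kv4.2 reaches the blot, it has no inside or outside, and our measurement involves no choice between them. Whatever explains the microscopy, there is no side here for us to count wrongly.

So we do ordinary densitometry. We load equal amounts of protein, keep detection within its linear range, and subtract local background. The knockout lane supports the band's identity. We then normalize each band to the total protein in its lane and compare young and old animals.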